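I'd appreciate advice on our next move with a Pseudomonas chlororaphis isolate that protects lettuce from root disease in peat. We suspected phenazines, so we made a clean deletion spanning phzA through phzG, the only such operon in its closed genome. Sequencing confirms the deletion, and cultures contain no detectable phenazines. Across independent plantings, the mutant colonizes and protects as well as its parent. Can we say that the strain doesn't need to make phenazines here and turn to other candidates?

A mutant that makes nothing in culture can still make the product in soil if it keeps the later enzymes and receives an intermediate from its surroundings. That makes unchanged protection inconclusive when only an early gene or a regulator has been removed. Your deletion, however, takes out the whole core operon, including the downstream steps, and there is no second copy. The enzymes that would build phenazines from a borrowed precursor are gone, so your reading is sound. You need no additional downstream mutant or feeding experiment.

Go ahead with the ordinary analysis. Estimate the difference in disease between mutant and parent, treating planting as a block, and give its confidence interval. Check that the interval excludes a loss of protection you would care about, and that untreated plants became diseased. Present the colonization counts and culture chemistry alongside it.

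Then report that phenazine synthesis by this strain is dispensable for protecting lettuce in this peat, and start on your other candidates.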